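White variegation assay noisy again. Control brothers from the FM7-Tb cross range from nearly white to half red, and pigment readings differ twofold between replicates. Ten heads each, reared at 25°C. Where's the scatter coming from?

My first suspect is a modifier segregating from the FM7-Tb stock, so that your control brothers aren't genetically equivalent. If yours is FM7-A, its X tip and a large block of heterochromatin, including the rDNA, are translocated onto chromosome 4. That fourth passes unmarked to some non-Bar sons and may make them redder, since extra heterochromatin tends to suppress variegation.

These are the causes I'd consider, in order:

1. The balancer stock is contributing that fourth, an extra Y or another modifier. An extra Y strongly suppresses variegation and is fairly common in X balancer stocks. Outcross and rebalance over a different FM7 in a common background, or make controls from parents with no FM7-Tb ancestry. Changing the balancer alone won't necessarily remove that fourth or another unlinked modifier, so establish several single-pair lines.
2. Ten heads is too small a sample. Variegation differs widely even among identical flies, and two or three red individuals can dominate a tube. Use at least five replicates of 20 to 30 randomly chosen heads, each from a separate vial.
3. Age and culture conditions differ. Crowding and temperature affect silencing, and pigment builds after eclosion. Use about 50 larvae per vial on one incubator shelf, and age all males for four to five days.
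4. Extraction is uneven. This could add to the twofold spread, though it can't explain the visible differences. Homogenise fully, keep extraction time constant and samples dark, spin until clear, and read at 480 nm against a white-eyed extract.

The quickest way to separate genetics from noise is to cross about five of the palest and five of the reddest males individually to females from one inbred stock, then compare offspring of the same sex carrying the reporter. If the difference is inherited, you have a modifier. Alongside, rear the reporter stock alone. If it scatters just as much, concentrate on sampling and rearing.

Photograph the eyes before grinding. Two clusters suggest one segregating factor, and per-fly red area is a good fallback if pooled readings stay noisy.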